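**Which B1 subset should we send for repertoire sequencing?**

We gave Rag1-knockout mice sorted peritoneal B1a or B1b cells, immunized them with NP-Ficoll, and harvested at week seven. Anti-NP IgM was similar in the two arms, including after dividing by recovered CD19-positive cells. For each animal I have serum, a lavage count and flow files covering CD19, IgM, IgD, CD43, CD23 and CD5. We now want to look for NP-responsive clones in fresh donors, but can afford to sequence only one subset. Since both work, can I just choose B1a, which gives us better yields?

**Best answer**

Find out what each recipient actually contained before you spend the money. Mice given B1a cells can hold plenty of B1b cells weeks later, through CD5 loss or contaminant outgrowth. Both arms could then owe their IgM to CD5-negative cells, and dividing by all B cells would conceal that.

Reopen your files, gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, and only then split on CD5. Multiply each subset's fraction of live cells by that animal's live lavage count. Plot anti-NP IgM against the B1a count and separately against the B1b count, examining Spearman correlations overall and within each arm.

If the B1a arm became mixed and titers follow B1b numbers better than total B1 numbers, B1b is the stronger candidate for sequencing. That choice is provisional, because the responders might descend from B1a cells, and settling ancestry takes marked donors. If both arms kept their sorted phenotype, choosing by yield is reasonable.

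Evidence for this drift is thin and labs disagree, so let your own files decide.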